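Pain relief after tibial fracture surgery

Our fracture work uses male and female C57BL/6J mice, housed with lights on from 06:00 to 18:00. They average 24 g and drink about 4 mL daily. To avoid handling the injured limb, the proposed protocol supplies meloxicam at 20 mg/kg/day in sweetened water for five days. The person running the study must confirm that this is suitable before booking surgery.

Most people would calculate 20 × 0.024 ÷ 4 = 0.12 mg/mL and check consumption by weighing bottles. That verifies only the daily total. Avoid this regimen, and work through these steps with the veterinarian.

1. Estimate the daytime decline with 0.5^(hours ÷ half-life), because mice drink mainly in darkness. Meloxicam's 2.3-hour half-life leaves 16% by noon and 3% by 18:00 without further drinking. Expect levels well above the estimated therapeutic range at dawn and below it later. Sweetener, fresh bottles and preloading cannot close this gap.
2. Choose another drug for the five-day course. This dose can inflame the stomach and intestine and cause marked weight loss or peritonitis, particularly in females, so increasing it is unsafe. Carprofen has better evidence of stable levels in water, but confirm that it relieves fracture pain.
3. Cover the operation and early recovery separately, since recovering mice may drink little. One subcutaneous meloxicam injection at 5 mg/kg is reasonably tolerated but gives only about six hours at estimated therapeutic levels. Repeating it every 12–24 hours leaves gaps, and frequent repetition risks toxicity.
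4. Validate any untested regimen in both sexes. Collect plasma at 06:00 and 18:00, early and late in the course, because dawn samples miss the trough. Examine stomach and small-intestine histology at several sites, since lesions are patchy and occur in mice that look healthy.
5. Run your pain measures on treated, unoperated mice. Meloxicam treatment may weaken grip, briefly cut wheel running by up to half and raise temperature by about a degree, all of which can resemble pain. Normal nesting and grimace scores do not establish safety.

The evidence is narrow, and the therapeutic range comes from dogs and cats. Tissue effects may outlast plasma levels, so daytime pain is plausible but unproven; check with late-afternoon scoring. Lower doses may be safer, and sustained-release formulations may avoid the troughs.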